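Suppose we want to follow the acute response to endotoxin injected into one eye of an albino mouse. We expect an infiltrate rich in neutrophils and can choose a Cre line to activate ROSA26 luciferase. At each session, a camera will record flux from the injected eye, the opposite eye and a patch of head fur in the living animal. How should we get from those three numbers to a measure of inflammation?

Write each eye's flux as g(B + S), where B is background, S is detectable light from recruited cells, and g covers shared influences such as luciferin delivery. Approximate fur flux as gF. Division removes g, and subtracting the uninjected eye removes B if both backgrounds match:

D = injected/fur − fellow/fur ≈ S/F.

Backgrounds need not match, so we also need baseline images and PBS shams. This index is usable, though not proven best, and it is no cell count.

Everything now depends on S exceeding background variation, which abundant cells do not guarantee. In live albino mice with one-eyed primed mycobacterial uveitis, neutrophils dominate early, yet S100A8-Cre gives unreliable contrast even after this arithmetic. The broadly myeloid LysM-Cre gives modest contrast, peaking around day 2. Driver choice therefore comes before normalization.

That ranking is unconfirmed for endotoxin. Image several induced and sham mice at baseline and the expected myeloid peak, verifying uveitis by optical coherence tomography. Start with LysM-Cre, keep it if D consistently exceeds baseline and sham differences, and otherwise use flow cytometry.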